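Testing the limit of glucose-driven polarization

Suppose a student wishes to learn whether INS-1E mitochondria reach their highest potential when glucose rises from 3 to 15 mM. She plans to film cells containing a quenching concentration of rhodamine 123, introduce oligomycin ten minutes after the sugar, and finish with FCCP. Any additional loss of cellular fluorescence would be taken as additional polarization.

That inference requires constant mitochondrial fluorescence. Under these conditions, however, oligomycin dims the mitochondria while cytosolic dye stays level, and the whole cell appears falsely hyperpolarized.

The nucleus provides the proper readout because it tracks cytosolic dye. Using a maximum projection of the mitochondrial images over time, select nuclear areas that remain free of mitochondria. Measure them without filtering, subtract background, and verify that glucose lowers their signal and FCCP raises it. Plot mitochondrial intensity alongside to expose the dimming. The student should claim further polarization only if the nuclear signal, as well as the whole-cell signal, falls more than with vehicle.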